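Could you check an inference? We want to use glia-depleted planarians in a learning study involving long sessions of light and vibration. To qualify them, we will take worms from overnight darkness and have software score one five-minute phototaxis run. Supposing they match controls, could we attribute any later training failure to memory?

Observer bias is the usual objection, but automated scoring answers it. My concern is that your qualifying test is much gentler than the work it qualifies them for. A system with little spare capacity passes easy tests. Cardiologists meet this when heart tissue looks normal at slow pacing, then conducts poorly when driven fast.

Your overnight rest is the slow pacing, and training may be the fast. You could mistake declining performance for poor memory.

Rested glia-depleted worms can show nearly normal phototaxis, yet be delayed or fail after prolonged stimulation that controls tolerate. Test both groups before and directly after 20 minutes of shaking at 50 to 100 rpm under a lamp. Do the same around a mock training session, whose effect is unknown. If knockdowns decline more than controls there, training failure cannot be assigned to memory alone.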